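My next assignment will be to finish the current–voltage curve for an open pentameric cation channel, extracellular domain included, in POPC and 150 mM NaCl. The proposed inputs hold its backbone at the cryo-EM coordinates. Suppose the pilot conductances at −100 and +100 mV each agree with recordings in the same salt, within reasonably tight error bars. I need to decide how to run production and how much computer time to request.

My first question is whether these coordinates are a suitable restraint reference. They aren't always. ELIC5 held at its deposited structure gives a convincing outward conductance while its inward conductance is about four times too small. Restrained α7 nicotinic and α1 glycine receptor structures also let ions in much more slowly than out. If I saw that pattern, I would begin with about a microsecond of relaxation, without voltage or backbone restraints, and then restrain to snapshots that were still open.

But the warning sign is selectively poor entry from outside. For a cation channel, that would show up at negative voltage, and in the case I'm considering −100 mV agrees just as +100 mV does. I have no entry deficit to correct. Releasing the backbone would cost about 4 µs across four replicates and could let the pore collapse, so I have no reason to do it.

That leaves an ordinary production job.

1. I'll keep the pilot's force field, membrane and salt, so that its agreement with recordings still applies.
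2. I'll equilibrate lipids and water with the backbone restrained to the deposited model, retaining the pilot's force constant throughout.
3. I'll launch three independent 150 ns runs at each of 0, ±100 and ±250 mV.
4. I'll divide net transferred charge by elapsed time to get each current, and confirm that the zero-voltage mean is zero within noise.
5. I'll fit inward and outward slopes separately, estimate errors from the replicates, and plot both against the recordings.

Five voltages with three runs each make fifteen trajectories, or 2.25 µs. I'll request 2.5 µs to cover equilibration as well, and go ahead with the cryo-EM coordinates.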